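Dear colleague,

A day after thawing, stem cells frozen in a hydrogel can nearly all stain as alive. Several days later they may be secreting little, failing to grow and starting to die, probably because they cooled too quickly. Passing an undemanding test says little about the harder ones ahead, which brings me to your proposal.

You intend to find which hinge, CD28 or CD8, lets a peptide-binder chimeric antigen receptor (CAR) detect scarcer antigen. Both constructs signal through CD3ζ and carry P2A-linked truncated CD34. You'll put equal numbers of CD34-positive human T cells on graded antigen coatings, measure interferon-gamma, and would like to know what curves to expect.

CD34 is your viability stain, and accumulating receptor is the harder test. The marker can look excellent while one of two sibling CARs is barely present. We don't know why or how often, so I can't predict whether either of yours will suffer. If one does, expect a flattened curve that you would misread as an insensitive hinge.

Waiting exposes freezing injury, but it won't explain a silent culture. Because your binder is difficult to stain, blot for CD3ζ's cytoplasmic region around day five, before equalizing anything. Look above the native 16 kDa band for one that untransduced cells lack. If its strength per marked cell is similar for both constructs, run your titration. If one is nearly missing, sequence the plasmid and try that CAR without the marker cassette.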